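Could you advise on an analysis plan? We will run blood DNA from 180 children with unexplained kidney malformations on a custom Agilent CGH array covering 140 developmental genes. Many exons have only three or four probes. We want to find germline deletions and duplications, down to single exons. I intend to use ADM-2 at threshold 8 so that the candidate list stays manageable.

Use threshold 6. At 8, expect to lose about half the true calls, mostly short ones like yours, while long, shallow artifacts still pass. That fraction comes from one design and counts unvalidated database matches as true, so yours may differ.

Turn Fuzzy Zero off. Keep calls with at least two probes and absolute mean log2 ratio above 0.3. Require at least a third of the probes (two in three-probe calls) above +0.5 for gains or below −0.8 for losses. Inspect every child's whole profile, and confirm reportable variants by qPCR.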